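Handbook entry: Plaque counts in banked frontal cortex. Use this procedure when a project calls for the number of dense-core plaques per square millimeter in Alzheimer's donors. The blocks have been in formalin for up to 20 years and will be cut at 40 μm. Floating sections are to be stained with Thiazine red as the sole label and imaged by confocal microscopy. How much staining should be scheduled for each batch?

A rushed count can mistake autofluorescent material for plaques, so most of the care here belongs in reading the images.

1. Check the reagent list. In human brain kept for years in fixative, certain antibodies give faint or shallow labeling after 72 hours and benefit from one or two more rounds of fresh primary. Thiazine red is a small dye that binds amyloid fibrils directly, so this procedure has no primary incubation to repeat.
2. Set aside an unstained section from each donor. Aged cortex contains fluorescent lipofuscin, and this section shows its appearance.
3. Stain the remaining sections once, at the usual dye concentration and time, then rinse and mount them. Uniform handling keeps donors comparable.
4. Image stained and unstained sections with the same settings, so that dye signal can be distinguished from the tissue's own fluorescence.
5. Identify plaques by size and shape, because the dye also marks tangles. Divide the count by the area sampled.

Schedule one ordinary dye incubation for each batch.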